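A geneticist would naturally assume that comparing two bacterial strains across every strength of gene knockdown is the most sensitive test. Yet for very sensitive genes, both strains are crippled at all but the weakest knockdown, and averaging buries the difference there. Pooling makes a confined effect look negligible.

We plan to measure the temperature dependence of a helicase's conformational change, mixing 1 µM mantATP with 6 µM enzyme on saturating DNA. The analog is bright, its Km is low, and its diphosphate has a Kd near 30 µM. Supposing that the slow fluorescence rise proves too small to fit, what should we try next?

A small net signal may contain larger parts that disagree.

| Role | Screen | Helicase |
|---|---|---|
| Pooled measure | Average difference | Total fluorescence |
| Wanted part | Gap at weak knockdown | Conformational rise |
| Obscuring part | No gap elsewhere | Dimming as product leaves |

Only about 17% of the diphosphate stays bound, so release may be cancelling the rise and costing us the rate. The geneticist can rescore existing data, but our rise and fall may have identical rates, which calls for a new reagent.

Measure other analogs' diphosphate affinities across the temperature range. Choose a fast-binding, hydrolyzable one whose product Kd stays well below the highest practical enzyme concentration, such as 1 µM against 12 µM. Then measure cleavage by quench-flow. Should its rate match the rise, test ATPγS with the same label, confirming that it stays essentially intact. Assign the rise to a pre-cleavage change only if it persists.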